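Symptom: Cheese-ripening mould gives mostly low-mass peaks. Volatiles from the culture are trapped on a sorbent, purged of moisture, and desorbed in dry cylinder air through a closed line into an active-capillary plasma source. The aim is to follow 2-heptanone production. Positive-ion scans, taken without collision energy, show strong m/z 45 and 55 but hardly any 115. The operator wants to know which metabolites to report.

Protonation in very dry gas can shatter small ketones, so a full scan can look like a collision-induced dissociation (CID) spectrum. The likely donor is N₂H⁺, which releases over twice the energy that H₃O⁺ does, and NO⁺ adducts need not dominate. Do not report 45 and 55 as separate metabolites yet, since 2-heptanone yields both. Look for the donor at m/z 29 in a blank. Rerun with steadily humidified carrier and see whether 115 returns. If CID of 115, near 20 V in argon, reproduces the dry peaks, treat them as probable fragments and quantify in humid gas.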